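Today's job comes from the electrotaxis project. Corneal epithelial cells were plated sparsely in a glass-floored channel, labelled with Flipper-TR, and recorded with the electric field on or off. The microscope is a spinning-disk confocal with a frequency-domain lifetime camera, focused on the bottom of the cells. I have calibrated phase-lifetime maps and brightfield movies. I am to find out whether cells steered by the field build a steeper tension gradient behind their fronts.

The natural first move is to draw a thin band along the leading edge and subtract a patch from the cell centre. But that band would sit in a high-lifetime rim, 1–2 µm wide, which also surrounds retracting and actin-arrested edges. The likely cause is that the optical section at the outline includes free membrane, which reads about 0.25 ns above membrane adhered to glass. A spinning disk mixes these surfaces too. With the real gradient totalling only about 0.2 ns, I could double it or find one in a cell that has none.

What I need is the long, nearly linear decline behind the rim.

1. I'll assign front and rear sectors from edge motion in the movies, whatever the cell's long axis suggests.
2. Within each sector, I'll average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. I'll pool the rear profiles and see where they flatten. That width, provisionally 2–3 µm, gets discarded at both ends.
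4. I'll fit τ(d) = a − G·d to each front from the cutoff to 10–12 µm, stopping sooner if the pooled profiles level off. Both field conditions get the same window.
5. I'll compare G, in ns/µm, between conditions. Persistent migration should give roughly 0.01–0.02, although phase lifetimes may not match that scale exactly.

These windows haven't been benchmarked, so I need to confirm that rear slopes are near zero and that shifting the cutoff 1 µm inward hardly alters G. I'll also request a channel treated with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. Arresting actin this way should erase the long decline and spare the rim. Even then, thin lamellipodia may blend both membranes inside my window, so I'll describe the correction as approximate.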